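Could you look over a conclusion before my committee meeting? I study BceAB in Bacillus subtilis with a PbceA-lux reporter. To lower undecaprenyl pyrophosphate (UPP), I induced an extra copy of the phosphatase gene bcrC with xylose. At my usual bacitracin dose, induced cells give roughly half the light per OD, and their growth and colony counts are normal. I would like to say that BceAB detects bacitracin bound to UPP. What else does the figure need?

It needs a bacitracin-specific change in sensitivity. Excess BcrC can halve output nonspecifically in healthy cells, so your result is inconclusive for now.

Add a bcrC deletion and its complemented strain, since letting UPP build up may give a cleaner answer than removing it. Titrate bacitracin in every strain from zero toward the plateau, staying subinhibitory, and read light per OD at about 30 minutes.

Note the raw plateaus, then rescale each strain from its own minimum (0) to its own maximum (100). Fit y = 100/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. Compare shared and separate EC50 fits by an extra sum-of-squares F test.

Repeat with mersacidin, which activates BceAB through lipid II, and with nisin on a PsdAB reporter. If the deletion lowers only the bacitracin EC50 and preserves curve shape, you can argue for UPP dependence, though not direct binding. Lower plateaus across drugs, with overlapping rescaled curves, indicate a general effect.

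Labs have had mixed results with this approach, so verify it in independent clones.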